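A peak in antibody-captured DNA is easily misread as a place where a protein gathers. Yet some chromosome sites yield extra DNA before any antibody is added, probably because they fragment and are recovered more readily. The peak can appear without any extra protein.

Likewise, a wide halo around a bacterial colony on oil-misted agar suggests strong surfactant activity. But a strain with a smaller halo can give the more active extract, probably because its surfactant stays close to home. Both scores credit one property with the work of two.

**Exercise.**

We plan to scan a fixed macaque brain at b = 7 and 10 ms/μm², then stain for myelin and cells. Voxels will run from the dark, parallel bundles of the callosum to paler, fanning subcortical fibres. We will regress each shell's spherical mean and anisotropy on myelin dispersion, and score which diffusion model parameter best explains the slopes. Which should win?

**Solution.** Two properties change together across this sample, and only one enters the fit. A lone predictor collects the effects of whatever accompanies it. The slope is our peak or halo, and myelin density is the hidden contributor, since the fanning fibres are also paler.

Dispersion and reduced axonal fraction lower anisotropy similarly. They differ mainly in the spherical mean, the signal averaged over directions, which dispersion leaves unchanged. A small shift inherited from density is enough to decide the contest. Expect extra-axonal space replacing axons to win, confidently and misleadingly.

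To isolate dispersion, fit an intercept and the centred density and dispersion of both stains in one regression. Rescore using the adjusted slopes, and check that a dispersion verdict comes with effectively unchanged means in both shells.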